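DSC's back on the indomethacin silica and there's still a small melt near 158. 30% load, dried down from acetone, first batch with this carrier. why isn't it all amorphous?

Most likely a little drug crystallised outside the pores. A melt near 158 °C fits ordinary gamma indomethacin, whereas crystals confined in mesopores would melt much lower and more broadly.

My first suspect is that 30% is more than this carrier can hold, particularly if its surface area or pore volume is modest. Next is the drying, since acetone comes off quickly and can strand drug on the particle surfaces and flask wall, especially under vacuum, where the cool solution saturates sooner. Damp silica could also contribute, as water competes for the surface.

If you used vacuum, try 30% again before lowering the load, boiling off the solvent at atmospheric pressure, vented, with vacuum only for final drying. Ethyl acetate (77 °C) runs hotter than acetone (56 °C). The gain is uncertain for indomethacin, so check crystallinity and release, fresh and after storage.

If the melt persists, dry some silica at 120 °C for a few hours and make small batches at 20% and 30%. Add a fully clear solution in portions, just wetting the powder and drying between additions, then vacuum dry overnight at 40 °C. If both are clean, it was the process. If only the 20% is clean, it's capacity, and you can try 25%. If neither is, or you need 30%, move to a carrier with more surface area and pore volume.

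Meanwhile, divide your melt enthalpy per gram of drug by about 110 J/g to estimate the crystalline fraction. Check with XRD too, because drug can migrate into the pores during heating and make DSC read low. You can probably rescue this batch by rewetting with acetone and drying slowly, adding fresh silica to bring it to 20%.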